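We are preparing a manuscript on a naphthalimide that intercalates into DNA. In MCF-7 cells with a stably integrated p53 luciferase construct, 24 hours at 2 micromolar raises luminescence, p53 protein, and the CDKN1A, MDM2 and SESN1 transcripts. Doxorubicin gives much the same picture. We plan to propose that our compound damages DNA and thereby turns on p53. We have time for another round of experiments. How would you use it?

Spend it on finding out whether the response needs p53. Intercalators that destabilize nucleosomes can activate an integrated reporter without it, and at least one also induces endogenous targets that way. Your luciferase and qPCR may therefore share a cause, and p53 could be accumulating without driving either.

1. Make matched p53-knockout reporter cells and repeat both assays beside the wild type. This comparison matters most. Pool several clones and confirm protein loss after drug treatment, because untreated cells contain little p53. Dominant-negative p53 offers an independent check.

2. Include etoposide or bleomycin, which damages DNA without evicting histones and should activate only the wild-type reporter. Add CBL0137 or aclarubicin, which should activate both. Doxorubicin damages both DNA and chromatin and can activate the reporter without p53, so it cannot distinguish the mechanisms.

3. Space doses closely around 2 micromolar, since a chromatin response can peak within a roughly threefold range. Measure ethynyl uridine incorporation to detect global transcription changes.

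4. Normalize to cell number. Give fold induction (treated divided by vehicle) and absolute increase (treated minus vehicle) for each genotype. Knockout can reduce basal luminescence several hundredfold, so similar ratios may conceal very different outputs. Confirm that knockout readings exceed background.

5. Claim p53 dependence if knockout abolishes induction. If some remains, report a p53-independent component, allowing that p53 may still contribute in wild-type cells. Judge each gene separately. Until then, write that the reporter and transcripts rose, with dependence untested.

6. If induction persists, look for histone loss from chromatin, movement of the histone chaperone FACT into the chromatin pellet, or loss of the micrococcal nuclease ladder. In parallel, assess comets, γH2AX and, in wild-type cells, p53 serine 15 phosphorylation. These should remain near baseline with chromatin damage alone.

This concern rests on a few compounds and human lines treated for about a day, and other groups' findings are mixed. Use these controls to see whether it applies in your MCF-7 cells.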